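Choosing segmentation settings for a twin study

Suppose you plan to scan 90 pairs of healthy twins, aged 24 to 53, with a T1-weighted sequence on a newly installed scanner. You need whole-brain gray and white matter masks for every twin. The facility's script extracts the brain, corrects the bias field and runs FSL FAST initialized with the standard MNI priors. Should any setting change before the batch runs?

Replace the MNI priors with age-matched averages of your own prior-free segmentations. MNI initialization matches manual gray and white matter labels worse than no priors do, and age mismatch is probably only part of the reason. Averaging the existing script's output would pass some of its error into the new priors.

1. Sort the twins into ten-year age bands.
2. Run FAST without priors on each extracted, bias-corrected brain, and save the partial volume maps.
3. Make a template for each band by rigid alignment and averaging, then repeat nonlinear registration and averaging until it stops changing.
4. Warp the maps to that template and average them by tissue.
5. Register each twin's band priors to their scan. Rerun FAST with `-A` for the priors, `-a` for the transform and `-P` to keep them in the final classification.

Do not omit `-P`, as age matching gives no clear benefit at initialization alone. Both tissues will overlap manual labels better than under the facility's settings, although only gray matter clearly improves on the prior-free pass. Since you need both masks, run all five steps.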